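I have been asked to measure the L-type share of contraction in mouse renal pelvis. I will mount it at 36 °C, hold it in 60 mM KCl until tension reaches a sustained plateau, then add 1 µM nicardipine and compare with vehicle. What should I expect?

This is attribution from one drug, which misleads if the drug hits a second contributor or misses part of its target. Bafilomycin, used to stop lysosomal digestion, probably also stalls proteins in the Golgi, disguising their destination.

Spontaneous pelvic waves invite such trouble. At 1 µM, isradipine abolishes detectable waves while nicardipine spares them, possibly through T-type block by the first or Cav1.3 escaping the second. They need several dihydropyridines across concentrations, alongside a selective T-type blocker.

My tissue, however, stays depolarised. That inactivates T-type channels and strengthens dihydropyridine block of L-type channels. I expect the plateau to collapse largely or completely. I will use the single dose, subtract as usual, and report the L-type share of the KCl contraction.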